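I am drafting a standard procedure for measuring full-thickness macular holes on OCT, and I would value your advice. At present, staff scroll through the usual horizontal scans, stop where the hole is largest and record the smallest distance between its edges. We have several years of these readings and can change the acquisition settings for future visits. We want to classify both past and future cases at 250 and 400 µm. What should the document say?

The most important change is to search over direction. You are after the hole's waist in its widest meridian, called the minimum linear diameter. An oval hole can point anywhere, and its long axis is near horizontal only about a quarter of the time. Expect standard horizontal scans to read a little over a tenth low, enough to misgroup roughly one hole in five.

For acquisition, specify about 24 radial sections centered by hand on the hole. Give the other eye a target to steady fixation. Have staff repeat off-center scans, because these can make a hole look more oval than it is.

For measurement, specify the 1:1 µm display. The reader selects the widest meridian and measures the narrowest gap in that section, keeping parallel to the pigment epithelium and away from any operculum. The reader then records the perpendicular gap divided by this one. Values close to one identify round holes.

For the archive, list each original reading with its scan mode and probable group. Regard it as an approximate lower bound. With standard rasters, add 45 to 50 µm to estimate the radial value, and mark readings up to about 40 µm under a boundary as probably above it. Individual differences scatter by around 60 µm, so this remains an estimate. Dense volumes probably need less, so mark their borderline cases as possibly larger.

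Never adjust radial readings or holes known to be round. Retain unadjusted horizontal figures for protocols that demand them and for comparison with trials that used them, including many behind current guidelines.

For quality control, scan some eyes both ways, average radial minus horizontal, and look for a trend with size. This matters because the evidence is narrow and does not establish better prediction of surgical results. Also schedule masked rereads after several weeks, plot differences against means, and take twice the standard deviation of the differences. Reasonable expectations are 25 µm for experts, up to 60 µm for trainees and 60 to 80 µm between readers. Even excellent agreement cannot reveal a bias in scans that everyone shares.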